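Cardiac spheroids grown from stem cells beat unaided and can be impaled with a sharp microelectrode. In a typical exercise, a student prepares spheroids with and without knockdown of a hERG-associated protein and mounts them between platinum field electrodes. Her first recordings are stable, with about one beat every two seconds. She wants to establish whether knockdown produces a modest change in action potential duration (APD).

Record a minute or two before switching on the stimulator. Pacing equalises rate but can erase an APD difference, probably by launching beats before late-diastolic voltages separate. From at least ten spontaneous beats, measure APD90, upstroke velocity and the voltage immediately preceding the upstroke, comparing groups at overlapping cycle lengths. Repeat near 1 Hz, and slower if possible, since faster driving selectively loses long-APD spheroids. Test both APD endpoints, correcting for two comparisons. How much pacing hides is poorly established, so check whether the duration and starting-voltage differences shrink together under stimulation.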